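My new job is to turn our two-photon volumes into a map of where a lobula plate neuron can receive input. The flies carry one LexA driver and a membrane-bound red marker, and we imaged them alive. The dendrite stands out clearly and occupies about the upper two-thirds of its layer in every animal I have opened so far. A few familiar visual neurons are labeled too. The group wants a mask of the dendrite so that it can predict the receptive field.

Before drawing the mask, I need evidence from outside this stock. If the driver curtails dendrite growth, every fly could show the same gap, however clear the image. Those familiar neurons are my controls, so I'll check whether they are smaller here than under other drivers. I'll also look for the target in an electron microscopy reconstruction from another genotype, matching its soma and axon. A matching gap justifies the partial mask, whereas a complete dendrite means using the full one. If I can't find it, I'll supply both masks and flag our extent as possibly too small.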